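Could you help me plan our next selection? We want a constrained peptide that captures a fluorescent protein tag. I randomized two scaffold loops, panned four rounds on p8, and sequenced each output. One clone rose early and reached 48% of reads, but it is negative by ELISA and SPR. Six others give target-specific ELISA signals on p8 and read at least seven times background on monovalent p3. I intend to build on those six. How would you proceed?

Multivalent panning can enrich peptides whose binding is too faint for ELISA or SPR. When every hit is very weak, that is a reason to retain an early, dominant clone, investigate it by competition and mutational selection, and improve its untouched loops on p8. Your six clones are already readily detectable on monovalent p3, so you have what that detour is meant to deliver. Go ahead with them.

1. Check the six p3 constructs by sequencing and use them as your parents. Store the abundant clone. Its negative assays don't prove that it is a fast grower, but your plan doesn't depend on the answer.

2. Synthesize and fold the parent peptides, and obtain any missing SPR measurements. These give you a baseline for judging improvement.

3. Build the libraries directly on p3, keeping the cysteines fixed. Encode the two binding loops with 70% of the original nucleotide and 10% of each other nucleotide at every position. About half the residues will change, allowing you to explore while retaining useful contacts. If you have reason to think a secondary loop contributes, randomize it fully.

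4. Pan against the tag, lowering its concentration over successive rounds as recovery permits. Monovalent display helps tighter binders gain an advantage. Include a selection without target so you can recognize background recovery.

5. Sequence early and late outputs, and test enriched descendants by p3 ELISA beside their parents. Keep those with target-specific signals above twice background, treating that threshold as evidence of binding only.

6. Prepare several descendants as folded synthetic peptides and determine their Kd values by SPR. Choose your capture reagent from those measurements, because clones that look alike on an ELISA plate can differ greatly in affinity.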